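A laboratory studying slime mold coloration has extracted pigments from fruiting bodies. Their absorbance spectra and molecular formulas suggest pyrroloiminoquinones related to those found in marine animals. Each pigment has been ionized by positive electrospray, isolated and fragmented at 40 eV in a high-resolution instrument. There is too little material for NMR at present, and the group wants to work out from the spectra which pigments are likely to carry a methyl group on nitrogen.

Look for an extra CH₂ that appears in the precursor and persists in fragments containing the core. This requirement follows from how the ions arise.

Replacing hydrogen with methyl adds one carbon and two hydrogens, or 14.0157 Da. Every singly charged ion retaining that site therefore obeys:

m/z (methylated) = m/z (unmethylated) + 14.0157.

A neutral loss, however, reveals only which atoms departed after collision. Methyl-free pyrroloiminoquinones can expel •CH₃ (15.0235 Da) and CH₄ (16.0313 Da), apparently through an unexplained core rearrangement. The departing formula is the same whatever its origin, so greater mass accuracy cannot make it diagnostic.

Applying the equation takes five steps.

1. Observed masses include instrument error, so measure that bias with known compounds.

2. Different skeletons give different fragments, so establish the class. HCN and CH₃NO losses suggest unbranched makaluvamines, while CO losses from similarly small compounds suggest damirones. Ions at m/z 249–251 suggest discorhabdins, and one near 211.04 suggests tsitsikammamines.

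3. Test the precursor and fragments against the unmethylated parent of that class. The protonated makaluvamine core moves from 188.0818 to 202.0975, and a tsitsikammamine fragment moves from roughly 145.03 to 159.05.

4. Other substituents also contribute mass, so allow 77.9105 Da per retained bromine and consider O-methyl, S-methyl or leftover side-chain carbon.

5. Report "putative N-methyl" when formula and shifted fragments agree or an N-methyl reference spectrum matches. Report "putatively unmethylated" when equivalent evidence supports no methyl, and otherwise make no assignment.

These markers rest on mostly putative annotations from one instrument and energy. They miss putative 16,17-dehydro tsitsikammamines, and none establishes N-methylation in discorhabdins. Check that the procedure separates makaluvamines I and A before applying it to the slime mold. Fixing the methyl's position requires NMR or a standard matching in retention time and spectrum.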